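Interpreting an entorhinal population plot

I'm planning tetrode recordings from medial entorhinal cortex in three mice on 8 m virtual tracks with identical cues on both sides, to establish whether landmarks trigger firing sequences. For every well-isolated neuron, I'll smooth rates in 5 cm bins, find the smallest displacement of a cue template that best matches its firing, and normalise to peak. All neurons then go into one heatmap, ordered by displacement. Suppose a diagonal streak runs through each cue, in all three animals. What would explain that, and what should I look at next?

The obvious reading is that each landmark sets off a sequence, with different neurons firing at successive distances from it. However, consider what this procedure does to neurons whose fields are unrelated to the cues. Each still has a best-fitting displacement, which is whichever shift brings one or more of its fields into line with the template. Sorting by that displacement places those fields progressively further from the cues, drawing a diagonal through each. Smoothing makes the streak continuous, and peak normalisation makes even weakly modulated cells look convincing. Since every neuron is included, nothing screens out chance matches, and all three mice would share the effect because they share the analysis.

Next, build surrogate data by randomly relocating each cell's fields while preserving their number, width and height, then repeat the entire fitting and sorting procedure. Shuffle fields independently, because sliding a whole rate map preserves the spacing that matches the template. Ask whether real template scores and streak strength exceed those from many shuffles.

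Also estimate each cell's displacement from some cues and test whether it predicts firing around the others, or better, on a track with rearranged cues. Holding out alternate laps alone is insufficient, since any stable spatial field would pass.

Offsets that beat the shuffles and follow moved cues would support landmark-linked sequences. The diagonal alone does not, because the sorting would produce it either way.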